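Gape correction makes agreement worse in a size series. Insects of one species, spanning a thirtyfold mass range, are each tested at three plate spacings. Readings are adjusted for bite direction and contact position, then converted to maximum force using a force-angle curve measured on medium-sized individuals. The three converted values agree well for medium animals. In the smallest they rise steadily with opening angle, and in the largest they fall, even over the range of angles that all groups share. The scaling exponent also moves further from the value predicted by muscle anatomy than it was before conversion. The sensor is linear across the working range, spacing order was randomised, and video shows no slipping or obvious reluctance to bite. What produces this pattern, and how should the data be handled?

Most likely, the angle at which force peaks changes with size, so the medium curve miscorrects both extremes. What matters is each animal's distance from its own optimum. Small animals biting at wider angles may be closer to theirs than large ones, so a shared curve can move the exponent the wrong way. Opposite trends over shared angles mean extrapolation alone cannot explain it. There are three candidates:

1. Muscle fibres reach optimal length at different angles. Your pattern fits an optimum at wider angles in small animals and narrower angles in large ones. Let the curve's peak, and its width if needed, vary with size.
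2. Lever geometry changes with size. Measure the apodeme's moment arm across openings in about five small, five medium and five large animals, and use size-specific values.
3. Angle or contact estimates carry a size-dependent error, such as omitted plate thickness. Remeasure a few videos at each extreme using anatomical landmarks.

Check the videos first, then convert the unconverted, direction-corrected readings to muscle force using the measured levers. If the normalised curves coincide, leverage explains the pattern. If they remain shifted, fibre operating length probably does.

For the existing data, drop the shared conversion and fit log force against log mass, angle, angle squared and a mass-by-angle interaction, with individual as a random effect. Report the exponent at a shared angle and its variation across the shared range. For maximum force, estimate the optimum by size class, divide each reading by the fraction of peak force its own curve predicts at that angle, and refit. If your angles miss the peaks, collect curves from five or more spacings in each size class. Judge the curves by agreement within individuals, with no remaining angle trend, since the anatomical exponent is the hypothesis being tested.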